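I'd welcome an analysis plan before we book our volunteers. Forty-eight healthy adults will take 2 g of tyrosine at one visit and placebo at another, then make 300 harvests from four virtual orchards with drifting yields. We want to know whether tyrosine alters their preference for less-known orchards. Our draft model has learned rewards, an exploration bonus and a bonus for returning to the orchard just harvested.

Plan two fits. In healthy adults on this kind of task, your last-choice bonus puts tyrosine's exploration effect near zero, whereas a better-fitting, fading record of all choices gives a borderline decrease.

Run your draft, then change only its repetition bonus to ρH, with ρ a fitted weight. Zero H each session and update every orchard after each harvest: H ← H + α(chosen − H). Code chosen as 1 or 0, and estimate α between 0 and 1.

Should the answers differ, adopt the second if its model fits better and distinguishes simulated exploration shifts from repetition shifts. Failing that, publish both.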